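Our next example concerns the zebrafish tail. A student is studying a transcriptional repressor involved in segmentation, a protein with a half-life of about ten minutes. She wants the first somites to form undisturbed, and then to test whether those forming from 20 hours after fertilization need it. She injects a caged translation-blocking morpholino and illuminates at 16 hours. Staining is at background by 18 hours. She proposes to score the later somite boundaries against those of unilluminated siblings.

Should she have illuminated much sooner? That is necessary when old protein lingers after translation stops. Photoreceptor polarity proteins, for instance, call for uncaging at about 30 hours for an event at 52.

Her repressor, though, turns over in minutes, and her stain shows it gone before the period she is testing. There is no reserve to hide a phenotype, and earlier light would risk the somites she wants to spare. She should keep her schedule and score the boundaries just as she proposed.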